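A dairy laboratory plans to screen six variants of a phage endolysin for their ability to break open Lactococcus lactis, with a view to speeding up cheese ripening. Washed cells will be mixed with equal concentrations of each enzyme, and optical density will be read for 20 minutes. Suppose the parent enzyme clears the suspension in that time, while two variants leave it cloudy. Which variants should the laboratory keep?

Optical density falls as cells burst, so it reports wall cutting only indirectly.

**1. Can the two cloudy wells be scored as inactive?**

No. On pneumococci without reductant, mutants of the endolysin Pal with non-catalytic cysteines changed to serine do little for an hour or more, then lyse cells rapidly. At least one kills about as well as wild type by three hours. Wild type shows no lag, so it gives no warning.

**2. Why the delay, and does the reason matter here?**

Cuts may accumulate as the enzyme slowly penetrates the wall, or the cells may partly weaken or digest themselves. The decision is the same either way: include enzyme-free cells throughout, since untreated suspensions also lose turbidity.

**3. What should the laboratory do?**

Such lags aren't established for Lactococcus, so check the cutoff. Follow one flat variant beside enzyme-free cells for three hours at the usual dose and in the usual buffer. A late drop well below the control means 20 minutes misses activity. Keep recording both variants, and rank any that lyse by lag and maximal rate separately.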